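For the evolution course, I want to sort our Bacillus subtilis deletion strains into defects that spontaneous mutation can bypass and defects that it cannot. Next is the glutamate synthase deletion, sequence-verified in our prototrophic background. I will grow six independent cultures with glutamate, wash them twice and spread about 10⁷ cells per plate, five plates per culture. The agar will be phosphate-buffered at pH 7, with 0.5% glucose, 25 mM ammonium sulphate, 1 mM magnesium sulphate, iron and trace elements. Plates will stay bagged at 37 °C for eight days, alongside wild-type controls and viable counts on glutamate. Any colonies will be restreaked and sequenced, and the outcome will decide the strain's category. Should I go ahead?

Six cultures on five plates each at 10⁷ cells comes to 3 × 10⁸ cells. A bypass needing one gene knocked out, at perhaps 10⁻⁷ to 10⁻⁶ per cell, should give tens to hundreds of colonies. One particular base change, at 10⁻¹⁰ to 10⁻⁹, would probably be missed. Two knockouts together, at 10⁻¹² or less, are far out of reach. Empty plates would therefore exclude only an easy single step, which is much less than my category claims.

Even that limited conclusion assumes that a mutant, once present, could grow on my agar. What would limit its growth? Without glutamate synthase, it must bring in nitrogen through an enzyme suited to another job, most plausibly one that ordinarily strips ammonium from an amino acid. Driving such a reaction backwards depends on substrate concentration, and an amount that is ample for the native route might be far too little. If so, plating more cells would merely add more mutants that cannot form colonies. This is only a suspicion, but testing it takes just a few more batches of agar.

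Before assigning a category, I'll plate all six cultures on the planned medium and on versions with three and six times as much ammonium sulphate. Wild-type plates at each level will expose any inhibition by the salt. After eight days, I'll restreak colonies on matching agar and sequence them. Stable growers will establish a bypass, while empty plates will mean only that this screen found none over that range.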